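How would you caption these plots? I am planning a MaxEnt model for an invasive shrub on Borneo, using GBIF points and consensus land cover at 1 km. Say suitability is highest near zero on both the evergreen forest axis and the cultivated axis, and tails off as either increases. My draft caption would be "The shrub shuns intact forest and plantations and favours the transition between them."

I would hold that caption until you have drawn one more map. With this setup, invasive herbs and shrubs in Southeast Asia mostly lose predicted suitability as influential class scores increase, whether the class is evergreen forest, herbaceous or cultivated. This has been judged by eye and not put to a statistical test. Still, values near zero on your axes can reflect source maps that disagree, so they do not establish a transition zone.

Go through the marginal curves, taking those with more than 5% permutation importance first, and see whether contrasting classes slide together. Next, remove open water and plot the highest score any class reaches in each pixel. Compare that visually with suitability. You should expect plenty of suitable pixels in which no class stands out.

Don't delete land cover on that basis. The model may be tracking classification uncertainty, but the shrub may also grow or be collected in real disturbed mosaics.

If the suitable pixels concentrate there, show both maps and use the caption "Modelled suitability is high where land cover is mixed or uncertain."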